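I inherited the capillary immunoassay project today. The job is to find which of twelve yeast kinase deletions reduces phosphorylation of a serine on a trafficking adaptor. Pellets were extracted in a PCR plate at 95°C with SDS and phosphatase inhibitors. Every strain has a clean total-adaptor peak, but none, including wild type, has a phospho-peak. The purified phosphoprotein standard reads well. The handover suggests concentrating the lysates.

These traces arise when extracted proteins separate in a capillary and bind antibody, so they report only what survives preparation. As on a western, hot SDS extraction could erase the phospho-signal and spare the total peak, inhibitors notwithstanding. The standard never met that step, and concentrating won't restore a lost signal.

I'll therefore freeze two pellets from one wild-type culture. One gets the plate protocol. The other gets three one-minute rounds with glass beads in cold Triton buffer containing fluoride, EDTA, and protease inhibitors. Our instrument's sample preparation also involves heat, so I must run that lysate both heated and unheated. Then I'll compare phospho-to-total peak areas at equal loading.

A peak found only after bead lysis would implicate preparation, and I'd verify it with phosphatase and an alanine mutant before screening. If heating removes it, I'll drop the heating. If all traces stay flat, I'll spike standard in before lysis to check recovery.

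The precedent is just one site, and most phosphoserines tolerate boiling. The plate protocol stays if it matches the beads.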